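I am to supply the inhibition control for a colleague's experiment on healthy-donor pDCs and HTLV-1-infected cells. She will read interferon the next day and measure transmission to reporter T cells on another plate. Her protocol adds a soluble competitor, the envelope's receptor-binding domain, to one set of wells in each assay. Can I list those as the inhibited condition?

I would hesitate if the case for this competitor rested only on how the virus attaches, or on work with free virions. That reasoning fails for heparin, which at 50 U/mL increases pDC contacts and interferon and leaves transmission detectably unchanged. It also fails for VEGF165, which reduces free-virion binding to T cells but does not reduce binding, interferon or transmission with infected cells.

Her reagent, though, is the receptor-binding domain. It reduces all three outcomes when the virus comes from infected cells, which is exactly the form she will use. It is the control against which I would judge an unfamiliar competitor. She is also measuring transmission directly, so nothing about spread will be inferred from interferon.

The ordinary layout will do. I'll pair treated and untreated wells within each donor, make the same pairing on the reporter plate, and express each readout relative to its own untreated value. The unresolved cause of heparin's behaviour has no bearing on this choice. I'll list the wells as the inhibited condition and keep her protocol.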